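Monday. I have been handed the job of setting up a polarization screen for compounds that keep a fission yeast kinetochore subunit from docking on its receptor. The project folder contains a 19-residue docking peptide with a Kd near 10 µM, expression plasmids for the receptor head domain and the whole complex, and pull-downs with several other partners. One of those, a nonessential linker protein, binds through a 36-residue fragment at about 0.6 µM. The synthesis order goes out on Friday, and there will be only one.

My instinct is to put fluorescein on the docking peptide, but 1 µM receptor would hold only about 9% of it. Adding more receptor would drain our stock and make inhibitors look weaker. The conjugate might also be insoluble, even with the dye far from the motif. All I really need from a tracer is that it occupies the same site.

So I will first go through every partner for shared key residues, swappable motifs and receptor mutations that disrupt both interactions. If the linker qualifies and looks likely to stay soluble, it gets the dye, with the same 36-residue boundaries. Its being nonessential does not matter. I will order the docking peptide unlabeled, and a labeled version only if money is left. I cannot predict dye tolerance reliably, so solubility is my first check on delivery.

Next I will measure the tracer's Kd with the head domain, since the whole complex could mask the site. Total receptor follows from P = Kd × f/(1 − f) + f × L, with f the fraction bound and L the total tracer. If Kd stays at 0.6 µM, half binding of 0.05 µM tracer needs about 0.63 µM.

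The deciding test is to titrate unlabeled docking peptide to about 200 µM, twenty times its expected inhibition constant. I need a sigmoidal fall toward free-tracer polarization before I trust the substitute, and that peptide then becomes my positive control. I will fit the full competitive equilibrium, because the IC50 overstates the constant.

I will cross-check affinities by calorimetry without labels, but take working concentrations from my polarization curve and recheck them in plates with DMSO. Finally, hits go into pull-downs with the real kinetochore subunit. Competition does not prove identical contacts, so hits may block both partners, and I may miss compounds selective for ours.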